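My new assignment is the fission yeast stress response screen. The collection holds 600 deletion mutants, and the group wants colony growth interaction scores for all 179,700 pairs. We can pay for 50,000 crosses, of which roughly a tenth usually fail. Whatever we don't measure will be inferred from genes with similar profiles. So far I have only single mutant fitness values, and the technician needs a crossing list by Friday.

My instinct is to sprinkle crosses across the matrix, but usable coverage is only 25%. Two genes would share about Nf² = 600 × 0.25², or 38, measured partners, and those would be my whole basis for calling them similar. Giving every gene an equal quota wouldn't raise that average. I would scatter at 60% coverage or more. At half or less, I should favor a random reference panel crossed against everything.

I'll reserve 2,000 crosses for random validation pairs outside the panel. Then I need the largest m for which m(600 − m) + m(m − 1)/2 stays within 48,000. That is 86, costing 47,859 crosses. Even after failures, two genes should share about 70 partners. Friday's list will therefore pair 86 randomly drawn genes with every other gene, including each other.

Once the scores arrive, I'll rank neighbors by Euclidean distance over shared partners, adjusted for how many there are. Each pair A–B gets 35 features. Five are A's scores with B's nearest neighbors that were measured against A, five are the reverse, and 25 are scores between the two sets of neighbors, moving down both rankings past gaps. I'll fit a linear regression on those, since plain averaging tends to do worse.

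The validation scores must stay out of the distances, features and fit. Their correlation with my predictions is the accuracy I'll report, because cross-validating panel pairs could misrepresent the unmeasured block.

I should warn the group that accuracy will be limited at this coverage, particularly for positive interactions and for genes unlike any panel member. With so much missing, network and genomic features are worth adding.

The shared partner explanation is unproven, and results elsewhere are mixed. Before Friday, I'll look for a comparable dense map and mask it repeatedly to 25% both ways, to see how much the panel gains, if anything.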